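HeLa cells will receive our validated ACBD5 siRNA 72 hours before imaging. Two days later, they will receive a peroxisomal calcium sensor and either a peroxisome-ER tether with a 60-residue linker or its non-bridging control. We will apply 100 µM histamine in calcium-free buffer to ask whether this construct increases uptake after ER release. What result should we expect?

Calcium entering from outside is the obvious worry, but the buffer contains none.

The draft also adds something that cells normally provide, which can leave controls already treated. Immune assays show that pattern when the culture medium itself stimulates supposedly resting spleen cells. For tethers, such masking probably depends on native ACBD5 contacts sustaining uptake. Here both groups are already depleted, which is the condition under which rescue can be seen. Expect greater uptake with the tether, though probably only a partial recovery, and proceed as drafted.

1. Give siRNA and plasmids on the stated schedule.
2. Record the resting ratio, then add histamine.
3. Compare baseline, peak and rise across independent transfections.
4. Report the difference as this construct's effect.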